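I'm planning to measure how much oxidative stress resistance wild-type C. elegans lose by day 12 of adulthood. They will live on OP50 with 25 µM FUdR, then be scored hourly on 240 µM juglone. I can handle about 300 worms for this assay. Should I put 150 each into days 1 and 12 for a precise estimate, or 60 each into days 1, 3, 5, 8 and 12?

The first design assumes that the earliest measurement is also the maximum. Wherever a quantity keeps growing for a while before it decays, the difference between first and last readings combines the gain with the loss. Extra replication makes that net figure more precise without separating its parts.

In your assay the gain can be the larger part. Juglone resistance can improve sharply up to about day 3, then decline while remaining higher on day 12 than on day 1. Your two large groups might convince you that worms toughen with age, and you would miss the loss you set out to measure. Whether young adults simply take up more juglone is untested. Some early gains seem to be real protection, as the rise in severe peroxide depends on SKN-1 and autophagy.

Take the five ages, because day 1 alone is an unreliable young baseline. Not every lab sees an early rise, and this design checks whether you do. Divide each 60 into three biological replicates of twenty, and stagger cohorts so that all ages meet the same fresh plates together. Note hours since the final molt, as resistance can shift by day 2. Calculate the loss from whichever age survives best. Before calling it a loss of oxidative resistance in general, compare the ranking on 2–4 mM paraquat, scored daily, and under heat, which needs no uptake.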